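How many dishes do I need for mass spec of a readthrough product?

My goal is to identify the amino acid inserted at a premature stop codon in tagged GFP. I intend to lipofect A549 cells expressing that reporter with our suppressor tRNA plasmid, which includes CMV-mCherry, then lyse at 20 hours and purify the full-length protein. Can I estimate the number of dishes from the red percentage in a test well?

Counting red cells and scaling up is the natural first move, but it could leave you very short of protein. A Pol II marker on the suppressor plasmid removes much of the responding population in lipofected A549 cells. With CMV at 20 hours, you still get a normal-looking marker count, and the occasional green cell is normally bright. Your lysate, however, pools those cells with all the nonresponders.

Use your test wells to compare the present plasmid with the same backbone minus CMV-mCherry. Add equal molar amounts, and bring both to the same DNA mass with promoterless filler. At harvest time, measure the percentage of all live cells that are green.

If the marked version gives fewer and you still want a transfection marker, the first option to try is mCherry on its own plasmid. It isn't established that this brings readthrough back, so put that mixture through the same test.

Pick the preparation by its green percentage, check full-length protein recovery in a small purification, and calculate your dishes from that.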